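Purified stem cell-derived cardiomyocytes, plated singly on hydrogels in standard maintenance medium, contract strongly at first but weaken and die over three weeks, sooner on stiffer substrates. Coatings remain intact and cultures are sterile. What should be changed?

Change the medium first, assuming it is RPMI/B27. Earlier failure on stiffer gels suggests that the cells cannot sustain their workload, although that pattern alone doesn't prove the cause. I would consider these, in order.

1. Standard glucose medium can give strong cells that fade early. After lactate selection, keep them in glucose-free RPMI with glutamine, B27 with insulin and 4 mM sodium DL-lactate, feeding every two days with no glucose recovery step. This can sustain singles to about day 40 of differentiation, perhaps by favouring oxidative metabolism. It doesn't work in every lab, so test it as below, and still expect substantial losses.

Alternatively, since RPMI/B27 supplies little fatty acid and only about 0.4 mM calcium, try a maturation medium based on glucose-free DMEM with B27, 3 mM glucose, 10 mM lactate, 0.5% AlbuMAX, 2 mM carnitine, 5 mM creatine, 2 mM taurine and 0.5 mM ascorbate. Introduce it through half changes every two days once beating resumes, since calcium rises to about 1.8 mM.

2. Purified single cells lack survival signals from their neighbours. Use 50% filtered conditioned medium from a dense, unpurified culture, or grow cardiac fibroblasts on an insert, which keeps the measured cells mechanically isolated.

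3. Purification and replating may leave lasting damage. If your line tolerates lactate poorly, limit selection to the shortest effective period, usually two to four days, and allow a week of recovery. Replate with 10 µM Y-27632 for the first 24 hours only.

4. The mechanical load may itself be injurious. Use gels near 10 kPa unless stiffness is your experimental variable, in which case report survival alongside force.

To separate these, split one batch among current, lactate and maturation media, each with and without fibroblast inserts, on both soft and stiff gels. Keep a dense monolayer in the current medium too. Follow the same cells twice weekly for all three weeks, since early rankings can reverse. Measure force at 37°C with 1 Hz pacing in the same buffer, because higher calcium raises force immediately and can mimic a rescue. Use inner wells surrounded by PBS so that evaporation doesn't confuse the comparison.

Rescue by medium or inserts gives you the fix directly. A failing monolayer points towards selection damage or a poor batch, while losses confined to stiff gels despite these changes implicate load. If nothing lasts, maintain monolayers and seed singles five days before each measurement.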